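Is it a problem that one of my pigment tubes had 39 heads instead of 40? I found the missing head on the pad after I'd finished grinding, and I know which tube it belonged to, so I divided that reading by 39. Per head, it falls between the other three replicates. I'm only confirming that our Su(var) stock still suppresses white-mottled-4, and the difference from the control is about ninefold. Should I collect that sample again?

No, there's no need to collect it again. You know which tube was short, and the missing head never went into the extract, so dividing by 39 is the right correction. Even uncorrected, one head in 40 would shift that reading by only 2.5%, which is negligible beside a ninefold difference.

Keep all four replicates, note the 39 heads in your records, and go ahead with the stock. It still suppresses white-mottled-4.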